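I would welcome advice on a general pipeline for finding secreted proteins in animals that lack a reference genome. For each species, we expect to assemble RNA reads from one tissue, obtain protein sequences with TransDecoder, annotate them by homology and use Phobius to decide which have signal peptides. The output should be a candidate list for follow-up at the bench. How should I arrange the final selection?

Most people run Phobius once and retain the signal peptide positives, which silently excludes proteins that get an N-terminal transmembrane helix where a signal peptide was expected. Ribbon worm proteins with similarity to toxins are an established example. If the fault lies in a start predicted too far upstream, removing the surplus residues should let Phobius recognize the signal peptide, so I would try that first.

Divide the initial output into proteins with a signal peptide, proteins with an early helix but no signal peptide, and everything else. In the second group, restart each sequence at the methionine lying closest to the helix, and store the original coordinates. Put that group through Phobius again and collect the sequences that switch to a signal peptide.

For each new species, align a sample of the switched sequences with curated homologs, since genuine membrane proteins may be among them. The supporting pattern is a secreted homolog whose own start falls near the new one.

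Wherever you find that pattern, make the second run routine and send both sets of positives forward as putative secreted proteins.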